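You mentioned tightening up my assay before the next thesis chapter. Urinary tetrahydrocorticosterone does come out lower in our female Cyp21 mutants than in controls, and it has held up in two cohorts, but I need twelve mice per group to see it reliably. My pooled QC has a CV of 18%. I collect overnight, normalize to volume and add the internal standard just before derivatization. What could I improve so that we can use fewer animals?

Start by adding the internal standard to the raw urine and normalizing to something better than volume. At present, extraction losses go uncorrected, and differences in drinking and evaporation count as biology. I'd work in this order:

- Spike before extraction, ideally with labelled tetrahydrocorticosterone or a similar deuterated tetrahydro steroid. Aim for a QC CV below 10%.
- Normalize to creatinine, measured enzymatically or by LC-MS, since the Jaffe method is prone to interference. Check that its excretion doesn't differ by genotype.
- Add a precursor marker, which could be your biggest gain, since progesterone tends to rise far more than corticosterone falls. Look for tetrahydroprogesterone with three extra hydroxyls (tentatively 6, 11 and 16), which human panels miss. Find it by comparing mutant and control pools in full scan (calculated methoxime-TMS ions m/z 683, 652 and 562). Try it alone and as a ratio to tetrahydrocorticosterone, which should widen the separation while cancelling dilution. Keep the ratio to females, as tetrahydrocorticosterone can be undetectable even in wildtype males.
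- Standardize the chemistry. Use one enzyme lot with a conjugated control, dry extracts thoroughly, and use methoxyamine followed by trimethylsilylimidazole (100°C, overnight), since the hindered 11β-hydroxyl silylates slowly.
- Average two or three nights per mouse, with rest days between. Acclimatize the animals and collect into chilled tubes at fixed times, because stress and time of day both shift corticosterone. Record oestrous stage too.

To locate the analytical noise, compare six injections of one extract with six independent preparations of your pool. Poor repeat injections point to the inlet, integration or a weak signal, while scatter only between preparations points to the workup.

Be realistic about what precision alone buys. If your total within-group CV is 35%, cutting the analytical CV from 18% to 8% takes you from twelve mice to about ten. If it is 25%, you might need seven or eight. Larger savings must come from normalization, repeat collections, the precursor marker or the ratio.

You can test creatinine, the new marker and candidate ratios on leftover urine without using new animals. Choose the readout in one cohort, confirm it in the other, and redo the power calculation. If urine stays noisy, plasma progesterone/corticosterone will probably separate smaller groups.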